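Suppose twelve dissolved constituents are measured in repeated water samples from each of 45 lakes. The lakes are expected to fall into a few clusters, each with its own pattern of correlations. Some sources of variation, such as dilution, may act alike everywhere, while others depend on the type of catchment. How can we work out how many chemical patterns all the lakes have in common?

Begin with one sample. Its chemistry is a sum of universal patterns, patterns peculiar to its cluster, and noise. After standardizing within lakes, the data for lake i in cluster k are therefore

Xᵢ = FᵢC′ + GᵢSₖ′ + Eᵢ,

where C holds common loadings, Sₖ holds specific loadings, and the scores in F and G are uncorrelated with unit variance within each lake.

Separate PCAs never impose a single C. With moderate noise, their versions of an exactly shared component miss .95 congruence about half the time, even after rotation to maximal congruence. So we fit the equation directly, minimizing squared residuals over all lakes. This is common and cluster-specific simultaneous component analysis.

1. Fix the total number of components from chemical knowledge if possible. Otherwise choose it, like the cluster count, by a scree test on models with nothing shared. Weak components often go uncounted, so compare the runner-up for interpretability.
2. Because scores, loadings and membership depend on one another, update them in turn by least squares until convergence. All lakes inform C, whereas only cluster k informs Sₖ.
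3. Because this can stop in a local minimum, keep the best of 25 random partitions and one from the all-specific model. Rotate common and specific loadings separately.
4. Holding both counts fixed, obtain explained variance R(s) for s specific components, from one to all. Freeing a component that really differs buys substantial fit, while freeing a shared one buys little. Hence maximize [R(s)−R(s−1)]/[R(s+1)−R(s)].
5. The ratio needs two neighbours and cannot select an end, so plot the full curve with R(0) added. Below four components, use fit and interpretability.

For data simulated from this equation, expect the right count nearly nine times in ten given the total, but only half the time otherwise. Errors favour excess sharing, particularly when specific patterns look alike.

Take s where the curve levels off, and describe the remaining components as shared without claiming proof of identity.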